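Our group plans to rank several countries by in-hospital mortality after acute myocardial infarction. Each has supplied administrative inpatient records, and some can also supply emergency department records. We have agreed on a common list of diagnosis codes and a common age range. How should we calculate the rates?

First find out how each country bills deaths shortly after arrival. Where they count as outpatient visits, they vanish from inpatient files, so countries with fuller recording look worse despite your common codes.

If every affected country supplies emergency records, add its unadmitted deaths with infarction listed first to both its deaths and its cases. Otherwise, remove all stays beginning and ending on the same date, survivors included, from numerator and denominator in every country, accepting that this understates absolute mortality. Publish the aligned and conventional comparisons together, standardized by age and sex.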